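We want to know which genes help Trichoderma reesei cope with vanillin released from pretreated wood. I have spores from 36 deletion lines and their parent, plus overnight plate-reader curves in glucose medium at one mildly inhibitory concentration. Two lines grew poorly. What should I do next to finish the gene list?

Keep the other 34 lines in play. Overnight absorbance may mostly capture germination and early biomass, so a line whose hyphae struggle to keep extending can appear healthy. The evidence for this is limited and concerns furfural in Neurospora, so compare liquid and agar in your own system.

First, use the parent to find a moderate and a strong vanillin dose for each format. Your mild dose could hide differences.

Next, spot every line and the parent on agar at both doses and without vanillin, using equal inocula, glucose throughout and three independent replicates. Track radii for several days, allowing stalled colonies to recover. Note when each starts, then fit its subsequent slope. Calculate S = (mutant treated slope / mutant untreated slope) / (parent treated slope / parent untreated slope). An S below one points to sensitivity beyond ordinary slow growth.

Repeat the microplates at both doses, scoring lag apart from endpoint inhibition, and count germinated spores microscopically. Retain any line with a repeatable defect exceeding parental variation, then complement it wherever that defect appeared.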